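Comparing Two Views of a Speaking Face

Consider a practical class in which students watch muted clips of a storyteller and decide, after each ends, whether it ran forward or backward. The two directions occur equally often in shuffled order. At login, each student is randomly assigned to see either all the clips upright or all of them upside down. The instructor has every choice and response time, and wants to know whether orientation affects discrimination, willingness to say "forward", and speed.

Bias and speed become hard to interpret when one observer meets upright and inverted faces in an unpredictable sequence. The contrast may encourage answering "forward" to whatever is upright, and the changes may cost time. In this class, however, each student sees a single orientation. Nobody switches, so the ordinary comparison of independent groups is appropriate.

For each student, find H, the proportion of forward clips called forward, and F, the proportion of backward clips called forward. With z denoting the inverse cumulative normal, sensitivity is d′ = z(H) − z(F), and the criterion is c = −[z(H) + z(F)]/2. Take the student's mean log response time as well.

Compare the groups on each measure with Welch's t test, and report the differences with confidence intervals. Also test each group's criterion against zero. Negative values indicate a preference for "forward", which both groups could share even if they do not differ. Because assignment was random, reliable group differences can be read as effects of viewing orientation, and no further control for trial mixing is needed.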